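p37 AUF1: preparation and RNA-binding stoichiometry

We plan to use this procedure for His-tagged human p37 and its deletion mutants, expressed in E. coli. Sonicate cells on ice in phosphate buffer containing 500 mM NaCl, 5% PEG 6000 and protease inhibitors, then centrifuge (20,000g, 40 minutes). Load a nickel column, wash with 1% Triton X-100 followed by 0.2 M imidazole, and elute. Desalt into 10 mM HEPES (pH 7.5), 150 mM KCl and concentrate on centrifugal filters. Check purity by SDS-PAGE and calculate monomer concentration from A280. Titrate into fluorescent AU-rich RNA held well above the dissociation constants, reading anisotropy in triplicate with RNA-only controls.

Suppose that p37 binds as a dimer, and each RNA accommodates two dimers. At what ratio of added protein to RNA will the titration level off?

Let's travel with a p37 molecule. At sonication it is released among bacterial RNAs, and any that stay attached could block its binding site and inflate A280. But it is in 500 mM salt, which weakens those contacts, and it is then held on a column through stringent washes. We would expect most RNA to leave, and an A260/A280 near 0.6 would confirm that.

On the resin it meets Triton, which absorbs at 280 nm and could make us overestimate the protein. The imidazole wash comes afterwards and should clear the bulk of the detergent, and desalting then removes the imidazole. Some p37 may leave in that 0.2 M wash, but this costs yield without altering the ratio, because we measure concentration at the end.

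Our molecule then drops to 150 mM KCl and becomes crowded against the concentrator membrane. Here, or earlier during sonication, it might join soluble aggregates that SDS-PAGE would not reveal. How much would that take? If a tenth of the protein were unavailable, an endpoint of four would move to about 4.4. To reach six we would have to lose a third, and to reach eight, half. With cold lysis, a cleared soluble fraction, no refolding and a near-physiological final buffer, we have no particular reason to expect losses that large, although an unstable deletion mutant could behave differently.

Finally it meets RNA at a concentration well above both dissociation constants, so nearly every added dimer binds until the sites are full. Each RNA takes two dimers, each dimer contains two monomers, and our concentration is expressed in monomers.

We should therefore see the titration level off at about four p37 monomers per RNA, or 4:1. The two binding steps may give unequal increases in anisotropy, so we should read the final plateau rather than any bend near 2:1.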